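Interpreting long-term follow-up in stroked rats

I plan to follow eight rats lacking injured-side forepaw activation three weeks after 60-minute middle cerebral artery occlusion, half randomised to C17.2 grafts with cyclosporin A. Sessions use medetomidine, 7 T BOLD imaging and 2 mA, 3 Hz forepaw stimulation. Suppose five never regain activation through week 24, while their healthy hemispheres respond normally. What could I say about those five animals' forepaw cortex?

The healthy hemisphere controls for sedation, scanner performance and systemic physiology, including systemic effects of cyclosporin A. It does not share the injured side's vessels, so a local failure of neurovascular coupling would not cancel in the comparison.

To mislead here, that failure would have to conceal a substantial neuronal response at every session for months. Uncoupling is most plausible in the first days to weeks after ischaemia, or with persistently restricted blood supply. This artery is reopened after 60 minutes, and cortex healthy enough to regain organised responses will generally also regain a haemodynamic response. Weak activity could fall below threshold, but hidden, substantial recovery in five animals is unlikely.

A separate risk is equating silence with tissue death. This occlusion often damages subcortical structures and can interrupt thalamocortical input while sparing the cortex itself. Structural images or histology would distinguish those cases.

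The reasonable conclusion is that these five rats did not recover a detectable forepaw-evoked cortical response through week 24, most likely reflecting lasting functional failure of that sensory pathway. Evoked potentials would probably be absent or severely reduced too, and could provide confirmation. The result does not establish that the cortex is dead or that paw use never improved.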